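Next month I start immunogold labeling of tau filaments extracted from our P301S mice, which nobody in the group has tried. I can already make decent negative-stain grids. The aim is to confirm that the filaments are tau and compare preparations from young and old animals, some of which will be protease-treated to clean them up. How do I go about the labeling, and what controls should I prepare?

Label on glow-discharged carbon-coated nickel grids, floating them on 20 µl drops in a humid chamber without letting them dry:

- Adsorb filaments for 2 minutes, then block in PBS with 1% BSA for 15 minutes.
- Incubate in primary (start at 1:50) for an hour, then wash five times.
- Apply 10 nm gold secondary (1:20) for an hour.
- Wash in PBS, then water, since phosphate precipitates uranyl, and negative-stain as usual.

Proteases remove tau's fuzzy coat, including the AT8 and terminal epitopes, so treated filaments may not label. Confirm identity with AT8 on untreated aliquots of every preparation. Repeat-region epitopes survive but are often buried.

Include no-primary, isotype, non-transgenic extract and known tau-positive controls. Process both ages together, counting gold per micron of filament, blinded, across at least three mice each.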